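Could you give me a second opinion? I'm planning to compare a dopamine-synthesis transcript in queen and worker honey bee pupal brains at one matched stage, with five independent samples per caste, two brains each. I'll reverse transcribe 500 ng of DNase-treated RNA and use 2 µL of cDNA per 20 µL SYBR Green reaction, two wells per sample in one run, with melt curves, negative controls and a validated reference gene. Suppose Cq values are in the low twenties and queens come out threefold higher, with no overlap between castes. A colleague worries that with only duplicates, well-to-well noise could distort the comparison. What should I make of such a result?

The telling detail is that your Cq values are in the low twenties. Template is plentiful there, so random sampling of molecules is negligible, and duplicate wells typically agree within roughly 0.1 to 0.3 cycles. A threefold difference corresponds to about 1.6 cycles at good efficiency, several times that noise even after including the reference gene's contribution.

Well-to-well error is also already contained in the spread among your five samples per caste. Being random, it tends to blur a difference, and would be very unlikely to put every queen sample above every worker sample. Complete separation of five against five gives a two-sided Mann–Whitney p of about 0.008. A third well would add very little, so duplicates are sufficient.

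Average each pair, compare the ΔCq values with five biological replicates per caste, and report the fold change with its confidence interval. You can conclude that this transcript is about three times as abundant in queen as in worker pupal brains at that stage.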